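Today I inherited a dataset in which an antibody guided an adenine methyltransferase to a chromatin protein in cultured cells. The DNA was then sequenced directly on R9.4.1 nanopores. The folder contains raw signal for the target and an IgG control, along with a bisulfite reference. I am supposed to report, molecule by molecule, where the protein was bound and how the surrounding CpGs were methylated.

The CpGs I care about will sit among methylated adenines, so my main decision is which caller survives that. Megalodon's all-context model outputs both marks, yet loses much of its CpG accuracy where they coincide, because 6mA perturbs the current. Nanopolish and nanoHiMe use hidden Markov models and hold up. Modelling 6mA explicitly adds hardly anything for CpGs, so Nanopolish will do.

I will basecall in Guppy's high-accuracy mode, map with minimap2, and run `nanopolish index` before `nanopolish call-methylation`. A log-likelihood ratio of 1.5 or more means methylated, −1.5 or less means unmethylated, and anything else stays out of my denominator.

Binding gets its own analysis in nanoHiMe, using windows near 50 bp. I will vary the threshold from a starting value of 32, weighing sensitivity against the antibody-to-IgG ratio of positive windows in peaks. Read identifiers and coordinates will connect the tables.

Since this approach has had little validation, I want bisulfite correlations and mean signed differences for bound and unbound regions individually.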